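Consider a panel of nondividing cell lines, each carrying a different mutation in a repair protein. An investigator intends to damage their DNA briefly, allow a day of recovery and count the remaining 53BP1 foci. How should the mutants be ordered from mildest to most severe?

Foci arise from a cell's response to breaks, whereas neutral comet tails arise from broken DNA itself. Their rankings therefore need not match. In quiescent cells after camptothecin, TDP1 H263A appears milder than H493R by foci, but more severe by comet at twice the dose. Perhaps H263A marks its remaining breaks weakly, or perhaps the dose makes the difference. To learn whether this panel is affected, apply both assays to every line, identically treated, before damage, at washout and after recovery. Wherever tails survive the loss of foci, order the mutants by comet.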